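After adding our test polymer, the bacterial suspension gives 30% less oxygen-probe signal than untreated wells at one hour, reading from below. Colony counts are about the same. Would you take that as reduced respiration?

Not yet. With the usual oxygen-quenched probe, less signal does mean more oxygen, but a polymer can easily dim the reading by 30% by itself. Similar colony counts don't settle it, since cells can respire more slowly and remain viable.

I'd check these on one plate, in this order of suspicion:

- The polymer may clump or settle the cells into the bottom-read light path. Inspect the wells under a microscope and compare top and bottom reads.
- It may bind or quench the probe, or absorb light. Compare cell-free wells with and without polymer, both air-saturated and deoxygenated with fresh sodium sulfite at about 10 mg/mL. Any difference means it needs its own calibration.
- Respiration may really be slower. Read every two minutes under oil, at matched starting density, until both conditions plateau.

That time course is the most telling test. Slower respiration gives a later rise to roughly the same plateau, whereas an optical effect gives the same timing with a lower plateau. Add sulfite at the end to confirm that both plateaus are really zero oxygen, since any gap remaining then is an artefact.

If your reader can measure lifetime, use it, as it is much less sensitive to scattering. If the polymer interferes with the probe itself, compare rates with a Clark electrode in a stirred chamber.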